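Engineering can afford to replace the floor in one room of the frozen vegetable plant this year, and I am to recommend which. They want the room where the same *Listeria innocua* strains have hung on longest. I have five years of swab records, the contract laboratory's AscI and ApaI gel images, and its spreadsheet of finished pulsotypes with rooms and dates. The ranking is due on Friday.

Sorting the spreadsheet by time span would be quick, but I need to know what "finished" means. If it means two readable profiles, whole clones may be absent, because some *L. innocua* types consistently fail with ApaI. The worst room could then rank as the cleanest.

My first job is to reconcile the spreadsheet with the swab records and restore every confirmed isolate with a good AscI lane. For missing ApaI profiles, I will request a single fresh-plug repeat with an ApaI-positive control. Failure again, with a working control and AscI cutting the same plug, earns the label "ApaI non-typeable" alongside the AscI type. Repeats still outstanding on Friday stay in as pending.

Then I can list types recurring over at least six months and rank rooms by their longest spans. I will repeat that using AscI alone and account for every type that differs between the lists.

If the top room depends on one-enzyme matches, I will advise sequencing early and late isolates. I should also check whether incoming vegetables keep reseeding it.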